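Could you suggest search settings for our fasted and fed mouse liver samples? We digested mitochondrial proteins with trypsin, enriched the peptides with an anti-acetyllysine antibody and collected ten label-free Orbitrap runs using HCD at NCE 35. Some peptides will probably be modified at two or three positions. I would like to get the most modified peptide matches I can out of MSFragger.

The choice depends on whether your modification survives fragmentation. At this energy, phosphate mostly leaves serine and threonine, which is why those enrichments match best using labile mass offsets alone. You enriched acetyllysine, a stable amide that stays on the b and y ions, so that reasoning does not apply.

Run a standard search with variable 42.01057 on lysine, up to three per peptide, and leave labile mode off. Allow extra missed cleavages, because acetylation blocks trypsin at that residue. Validate with Percolator and filter to 1% FDR as usual.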